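A soil scientist would naturally assume that rinsing a mineral fraction, after separating it in a dense salt solution, removes only salt. Yet organic carbon leaves too, probably because particles disperse and organic matter dissolves, and some soils lose more than others. A step aimed at a contaminant can also take whatever part of the target travels with it.

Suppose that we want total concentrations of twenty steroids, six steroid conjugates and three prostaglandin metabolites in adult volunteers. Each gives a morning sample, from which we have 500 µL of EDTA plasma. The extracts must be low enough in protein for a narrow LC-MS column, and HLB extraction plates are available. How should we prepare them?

Here, too, something abundant must be thrown away before something scarce is measured, and anything attached to it goes uncounted. Protein is our salt, and the pellet is our rinse water. Many steroids circulate bound to protein, so simple precipitation risks low totals and a profile tilted toward loosely bound compounds. The soil can be left unwashed, but our protein has to go, since extraction alone can leave enough to foul the column.

Digest it first, which improves recovery, probably by freeing trapped analytes. Phosphoric acid might seem to offer the same benefit, but it can lower recovery. Mix the plasma with internal standards, add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C. Dilute 750 µL of supernatant with 450 µL of water, giving about 25% methanol, and load it onto conditioned HLB.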